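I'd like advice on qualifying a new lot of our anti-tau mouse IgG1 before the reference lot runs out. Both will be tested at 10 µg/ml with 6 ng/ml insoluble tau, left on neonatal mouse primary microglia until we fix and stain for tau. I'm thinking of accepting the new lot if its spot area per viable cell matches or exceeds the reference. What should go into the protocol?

Change that acceptance rule, because it could pass a defective lot. Active IgG1 cuts tau staining in these cells to roughly one-third to two-thirds of control. Antibody that cannot engage Fcγ receptors can give around twice control, comfortably exceeding your reference.

Why would a good lot give less signal? Faster lysosomal degradation through those receptors is the likely explanation, though a change in tau entry or sticking is possible. Your lot decision is the same either way, since it rests on reproducing the reference's net effect.

1. Run both lots and a matched isotype control on the same cell preparations.
2. Test each lot with and without about 3 µg/ml anti-CD16/CD32, supplied 1.5 hours before the complexes and again with them. Brightening of the reference under blockade confirms that high signal should not be rewarded.
3. From unblocked wells, calculate net lowering of staining as 1 − (lot/isotype) within each preparation.

Judge the new lot by how closely it reproduces the reference's lowering, and hold it back if it clearly fails to do so.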